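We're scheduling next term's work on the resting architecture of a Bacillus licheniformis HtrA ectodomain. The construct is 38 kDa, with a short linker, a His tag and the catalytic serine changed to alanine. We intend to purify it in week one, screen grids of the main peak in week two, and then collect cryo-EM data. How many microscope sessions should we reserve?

The booking depends on what size of particle exists at rest, and your schedule lets an inactive surrogate decide that. If a surrogate assembles differently from the protein it represents, all the later effort goes into describing the difference, with nothing in the data to warn you.

Your main peak could be such a case. For at least one Gram-positive HtrA, the alanine mutant is chiefly hexameric while the wild type is monomeric. You might spend the term on an excellent map and wrongly call it the resting enzyme. There is no settled explanation, so a refolding step to remove ligands wouldn't secure the interpretation.

Hold the reservation and give the first weeks to a matching wild-type construct. These ectodomains can come through native purification intact, and you shouldn't budget on their being trimers. Verify full length on a gel and β-casein digestion (10 µM each, 37°C), then size both proteins without substrate at 10, 50 and 200 µM. If they form the same large species, book a screening session and plan collection from there. If the wild type is a monomer, that is your resting state, and it is too small for routine cryo-EM. Any larger mutant particle you image should then be reported as mutant-associated.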